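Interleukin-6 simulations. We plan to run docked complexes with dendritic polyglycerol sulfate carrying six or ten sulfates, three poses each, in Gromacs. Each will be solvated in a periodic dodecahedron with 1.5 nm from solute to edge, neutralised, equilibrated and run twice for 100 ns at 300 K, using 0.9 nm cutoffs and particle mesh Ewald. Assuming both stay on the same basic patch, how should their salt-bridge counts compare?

The ten-sulfate ligand should form more salt bridges on average, although probably by less than the 10:6 ratio of charges.

Its additional sulfates and longer, flexible branches let it reach more arginine and lysine side chains at once, and replace a broken contact more readily. The patch offers only a limited number of partners, however, so some of the extra sulfates will remain in water. The count per ligand should therefore rise while the fraction of sulfates engaged probably falls. Individual bridges will break and re-form, so the two distributions will overlap.

The 0.9 nm cutoff should not hide the effect of the greater charge, because particle mesh Ewald handles the electrostatics beyond it. Salt bridges themselves are much shorter, and the 1.5 nm margin initially separates periodic copies by at least 3 nm.

We will count sulfate and side-chain pairs with an oxygen-to-nitrogen distance below 0.4 nm, discard the initial settling period, and compare averages across the six runs for each ligand.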